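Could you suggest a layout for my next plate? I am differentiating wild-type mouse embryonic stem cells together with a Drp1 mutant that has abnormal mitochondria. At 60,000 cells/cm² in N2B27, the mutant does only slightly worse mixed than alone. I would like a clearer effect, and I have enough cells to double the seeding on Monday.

Go down instead. Crowding tends to shield losers, probably by draining the proline needed to silence the stress response that keeps them alive. Plate equal mixtures at 10,000, 20,000 and 40,000 total cells/cm², each with equally dense monocultures. Renew a fixed volume of medium daily, with 0.2 mM proline. On days three and four, calculate 1 − (mutant fold growth mixed / mutant fold growth alone), and keep the highest-scoring density whose monocultures thrive. This trend has not held in every lab, so retain your current density for comparison.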